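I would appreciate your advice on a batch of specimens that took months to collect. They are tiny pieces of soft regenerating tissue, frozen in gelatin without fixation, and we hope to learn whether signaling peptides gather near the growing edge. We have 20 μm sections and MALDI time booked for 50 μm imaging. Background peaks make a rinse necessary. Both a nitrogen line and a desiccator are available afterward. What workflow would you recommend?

Either option may fracture that edge, because surface tension loads the tissue whenever liquid evaporates from its pores. Ask a microscopy or microfabrication facility for a critical point dryer, which bypasses evaporation.

Set up beside it, since **the sections must never dry between rinsing and loading**. After 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol, immerse them in roughly 10 ml of isopropanol in the chamber. Run a slow 90 s fill with bone-dry liquid CO₂, a normal 30 s fill, and a purge of at least 4 min. Follow with 4 min above 1200 psi and 31 °C, a slow, warm bleed to 550 psi, and venting. Coat with sublimed α-cyano-4-hydroxycinnamic acid at 0.2 mg/cm², then allow 225 s at 85 °C in a chamber humidified with 1 ml of 5% acetic acid.

Aim for fewer cracks with peptides still in place. The benefit is known only qualitatively, in one species, so try all three drying options on consecutive spare sections, judging damage, peptide signal and leakage past the outline.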